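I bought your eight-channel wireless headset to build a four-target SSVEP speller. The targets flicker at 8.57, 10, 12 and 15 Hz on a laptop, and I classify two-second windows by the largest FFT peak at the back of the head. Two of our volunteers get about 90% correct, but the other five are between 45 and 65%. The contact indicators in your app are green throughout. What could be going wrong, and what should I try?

The likeliest problem is the largest-peak rule. Natural alpha activity at 8 to 12 Hz overlaps three of your targets and can outweigh the flicker response. To check, record someone looking at a static screen and run your classifier. If it favours the same targets as their errors do, background activity is probably winning.

Try these in order:

1. Switch to filter bank canonical correlation analysis, using all posterior channels and three harmonics. It needs no training, so you can test it on existing recordings.
2. Lengthen the window to three or four seconds, which helps weak responders, and skip the first half second after each cue while the gaze settles.
3. Check that the electrodes sit over the occipital area, through the hair. Green indicators show contact, but cannot confirm position or response quality.
4. Confirm that the laptop runs at 60 or 120 Hz without dropped frames, with power saving off. Use large, well-separated targets.
5. If errors still cluster near alpha, try 13, 14, 15 and 16 Hz using sinusoidal brightness modulation.

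For anyone still struggling, record about fifteen trials per target and train an individual classifier such as task-related component analysis, which needs accurate stimulus markers. These flicker rates can trigger seizures, so screen volunteers for photosensitive epilepsy.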